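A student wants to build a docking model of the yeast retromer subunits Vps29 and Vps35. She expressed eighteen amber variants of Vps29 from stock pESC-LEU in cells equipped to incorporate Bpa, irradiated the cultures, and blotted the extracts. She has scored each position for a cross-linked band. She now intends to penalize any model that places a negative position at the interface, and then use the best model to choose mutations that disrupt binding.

1. Can her negatives serve as restraints?

They cannot yet. Her vector includes a leucine tRNA gene reported to greatly lower Bpa incorporation, so true interface positions could look negative.

2. What must precede modeling?

She should inactivate that gene, which starts 463 nucleotides before LEU2's start codon, by deleting its HpaI–SfoI segment. She should then rebuild the variants and repeat the cross-linking, requiring a known contact to succeed.

3. How much signal was she losing?

That is unknown, because the evidence is qualitative. Comparing one variant on both backbones would tell her.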